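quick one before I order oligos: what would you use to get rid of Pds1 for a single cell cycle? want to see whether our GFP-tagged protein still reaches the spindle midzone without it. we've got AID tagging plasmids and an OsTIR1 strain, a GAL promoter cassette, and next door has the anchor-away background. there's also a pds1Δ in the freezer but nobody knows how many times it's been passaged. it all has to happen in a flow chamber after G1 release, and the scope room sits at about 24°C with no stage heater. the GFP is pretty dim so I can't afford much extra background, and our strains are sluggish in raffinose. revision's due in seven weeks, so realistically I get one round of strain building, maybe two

I'd use AID. It works in glucose at 24°C and takes one transformation into your OsTIR1 strain. Use NAA as the auxin, since IAA can become toxic under GFP excitation.

1. Tag Pds1 at the C terminus with AID plus myc or FLAG, with no fluorophore. Make sure the recipient is MATa and has your GFP fusion and ideally a red spindle marker.
2. Check depletion by blot at 24°C, including after release, when Pds1 synthesis surges. Start with 0.5 mM NAA and go to 1 mM if needed.
3. Arrest in alpha factor for 2.5 to 3 h, adding NAA for the last 30 to 45 min. Release into low-fluorescence synthetic glucose medium and keep NAA flowing.
4. Image every 2 to 3 min to spare the GFP. Include a vehicle control and untagged Pds1 with NAA, which also checks background.

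Pds1 also helps Esp1 enter the nucleus and become fully active, and Esp1 contributes to midzone assembly. The Pds1 left by a degron may still do that job, so normal localization shows only that your protein tolerates low Pds1. Depletion can also make spindles elongate early, whereas deletion delays anaphase. A missing signal could reflect either defect, so score elongation and compare spindles of similar length.

Order deletion oligos too, and make a fresh pds1Δ in parallel. It's viable at 24°C and is both your fallback if depletion is poor and your check before claiming Pds1 independence, though you lose the single-cycle design. Freeze two or three isolates immediately, and skip the old stock, which may carry aneuploidy or suppressors.

GAL shutoff is awkward with your poor raffinose growth, and anchor-away could drag Esp1 out of the nucleus along with Pds1.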